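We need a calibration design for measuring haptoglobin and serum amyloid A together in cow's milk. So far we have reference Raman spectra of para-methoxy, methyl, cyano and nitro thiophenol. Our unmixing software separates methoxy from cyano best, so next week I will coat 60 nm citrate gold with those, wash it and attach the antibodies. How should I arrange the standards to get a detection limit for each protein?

Replace methoxy with nitro before you prepare any standards. Otherwise you may lose most of one tag in the wash, and its detection limit will reflect a depleted, clumped reagent. Thiols strip away the citrate whose charge separates the particles. Electron-withdrawing groups preserve more of the negative charge, while donors such as methoxy do not, polar though they are. Your software cannot see this.

First, order the reporters by Hammett σp: nitro is 0.78, cyano 0.66, methyl −0.17 and methoxy −0.27. Aggregation becomes likely around −0.2, although that boundary is thinly supported and may vary with dose, pH and diameter. Your top two are well clear of it and are readily resolved, at 1336 and 2225 cm⁻¹.

Second, prepare fresh tags. Bring 2.6 × 10¹⁰ particles in 1 mL to 2 mM borate, pH 8.5, and add 2 µL of a 2 mM acetonitrile stock of reporter. For covalent coupling, include dithiobis(succinimidyl propionate). Vortex, rotate for five minutes at room temperature, and pellet for ten minutes at about 5,500 rpm, as your rotor requires. Take the pellet up in 1 mL of 2 mM borate.

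Third, compare each resuspended tag with uncoated gold processed alongside it. Accept red suspensions with matching absorbance near 539 nm, ideally with zeta potentials near the control's, around −50 mV. Discard any that turn violet or leave black sediment. Sizing can overlook settled material, and electron microscopy introduces drying aggregates.

Finally, attach the antibodies and calibrate. Run a replicated dilution series of each protein in a milk matrix free of both, with blanks, then run mixtures to check cross-talk. Unmix using spectra of the finished single tags. Estimate each detection limit as the concentration at which the fitted curve reaches the blank mean plus three standard deviations.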